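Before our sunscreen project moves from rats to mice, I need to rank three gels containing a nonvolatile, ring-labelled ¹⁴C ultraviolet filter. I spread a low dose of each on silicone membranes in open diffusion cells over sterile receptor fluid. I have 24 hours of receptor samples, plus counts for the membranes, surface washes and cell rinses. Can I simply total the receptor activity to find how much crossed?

Yes, you can. Summed ¹⁴C understates absorption when living tissue converts label to CO₂ that escapes uncollected, as can happen in mice despite reassuring rat data. Silicone over sterile fluid has no metabolism, and your compound does not evaporate, so these cells need no gas traps.

Add the activity remaining in the receptor to that withdrawn in earlier samples, then divide by the applied activity. Report membrane residue separately, check that all compartments total 90–110%, and rank the gels by their mean fraction crossing, showing the spread between replicates.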